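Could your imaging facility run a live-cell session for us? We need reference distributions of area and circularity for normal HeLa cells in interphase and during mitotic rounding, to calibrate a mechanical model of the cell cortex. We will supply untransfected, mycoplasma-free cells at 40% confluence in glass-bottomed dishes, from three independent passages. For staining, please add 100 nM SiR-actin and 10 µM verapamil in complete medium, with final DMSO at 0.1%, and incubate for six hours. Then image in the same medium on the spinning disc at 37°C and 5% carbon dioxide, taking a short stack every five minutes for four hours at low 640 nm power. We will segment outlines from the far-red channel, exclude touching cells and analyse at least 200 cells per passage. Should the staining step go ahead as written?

Your distributions will stand for normal cells in a model of the cortex, so the labelling has to leave cortical mechanics alone. The solvent worries me little at 0.1% DMSO. Low-power far-red light every five minutes is gentle, temperature and carbon dioxide are controlled, and three passages of clean, untransfected cells give you a sound starting population.

The probe is harder to dismiss. SiR-actin is derived from jasplakinolide, which stabilises actin filaments, so it binds the very structure whose behaviour you want to measure. At 100 nM it is often tolerated, but that is the concentration in the medium. Verapamil is there to block efflux and raise the amount inside the cell, so a dose that is mild alone cannot be assumed mild in combination. Verapamil also blocks calcium channels and could have effects of its own. Your cells would sit in both compounds for six hours before imaging and ten by the end.

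What would that do to your numbers? Spreading, edge retraction and mitotic rounding all depend on actin turnover and contractility. Slowing turnover could shift interphase area and change how quickly or completely cells round, while leaving them looking healthy. I cannot predict the size of the shift, and it might be small. But every dish receives the same treatment, so all three passages could agree closely and share the same bias. Measuring 200 cells from each would only tighten the estimate, and your model would absorb the drug effect into its parameters for a normal cortex.

You gain little in exchange for that risk, because area and circularity require only an outline, which can be obtained without labelling actin.

I would not run the staining as written, and I am fairly confident that changing it is worth the trouble. Let us replace both compounds with a brief, low-dose far-red membrane stain and keep your imaging schedule. In the first session, we should compare stained and unstained dishes by transmitted light to confirm that shape and rounding time agree.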